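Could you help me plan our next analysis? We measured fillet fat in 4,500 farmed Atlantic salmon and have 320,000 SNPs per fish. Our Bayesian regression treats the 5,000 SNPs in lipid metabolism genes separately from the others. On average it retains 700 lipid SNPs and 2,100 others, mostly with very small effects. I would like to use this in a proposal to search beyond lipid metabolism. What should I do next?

First, find out what your model reports when lipid genes really explain everything. Using your salmon genotypes, classes and heritability, generate replicate traits caused only by lipid SNPs, and refit. Repeat with progressively more causal variants elsewhere.

This matters because the huge background class offers many linked substitutes for weak lipid effects. It may absorb a few or most of them, so no borrowed correction will work.

List all scenarios matching your real output. If the lipid-only traits match, those 2,100 effects leave the question open. If only traits with outside causes match, your proposal has support.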